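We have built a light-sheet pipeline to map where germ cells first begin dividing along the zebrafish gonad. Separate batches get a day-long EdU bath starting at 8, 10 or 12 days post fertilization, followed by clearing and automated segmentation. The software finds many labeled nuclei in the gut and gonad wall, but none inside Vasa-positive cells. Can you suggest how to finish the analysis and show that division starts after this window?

Hold that conclusion, because dividing germ cells can remain EdU-negative beside well-labeled tissue, however good the optics. Stain fresh larvae for Vasa and the endogenous marker phospho-histone H3, amplifying the latter with tyramide. Train the software to accept signal filling the nucleus, since requiring metaphase or anaphase shapes discards prophase cells. Map positive germ cells as a percentage of all germ cells. This relative index can reach about half in wild types at day 10. Not every lab sees EdU fail, so check your existing stacks for increasing germ cell totals.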